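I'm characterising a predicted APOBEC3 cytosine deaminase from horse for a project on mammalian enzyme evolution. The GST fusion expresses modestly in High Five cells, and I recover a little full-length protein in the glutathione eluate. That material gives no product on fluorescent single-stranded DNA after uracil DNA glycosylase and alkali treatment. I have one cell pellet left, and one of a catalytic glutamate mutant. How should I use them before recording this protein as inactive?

Use them to test the enzyme while it is still attached to the resin. A relative, human APOBEC3H haplotype I, can lose all detectable activity when its insect-expressed GST fusion is eluted. That is an unquantified finding for one construct, so for your protein this is a precaution worth testing.

Capture and assay in one session. Rinse the beads with cold PBS plus 250 mM NaCl, with and then without 1% Triton X-100. Reserve a portion for elution. Bring the rest to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.

Promptly add 2 µL of 1 µM substrate to 18 µL of slurry and agitate for two hours at 37°C. Run an equal amount of eluted protein alongside, plus mutant beads, a no-glycosylase reaction and a uracil oligonucleotide with beads. Develop the supernatants as usual and calculate product/(product + remaining substrate) after background subtraction.

Activity confined to wild-type beads suggests that elution caused your negative. If those are blank too, report only that activity was undetected under these conditions.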